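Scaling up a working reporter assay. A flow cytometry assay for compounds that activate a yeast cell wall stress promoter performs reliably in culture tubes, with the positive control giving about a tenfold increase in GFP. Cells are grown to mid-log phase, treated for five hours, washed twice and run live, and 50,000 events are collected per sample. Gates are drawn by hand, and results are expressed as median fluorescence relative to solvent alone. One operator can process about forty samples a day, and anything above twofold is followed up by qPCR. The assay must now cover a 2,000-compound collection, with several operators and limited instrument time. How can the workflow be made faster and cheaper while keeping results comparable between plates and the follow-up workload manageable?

I'd move to 96-well plates, screen once at a single concentration, drop the washes and collect far fewer events. With 80 compounds and 16 controls per plate, the collection fits on 25 plates.

- Dispense one mid-log culture at 150 to 200 µL per well, diluted to stay in log phase for five hours. Add compounds at 10 to 20 µM, with DMSO matched at 1% or less.
- Stop induction with cycloheximide at about 100 µg/mL, dilute in buffer and read unwashed. Allow a consistent hour for GFP maturation, and confirm that the signal holds over your longest queue.
- Collect 2,000 to 5,000 singlets using a plate sampler with mixing. That is ample for a median and should take roughly 30 to 45 minutes per plate.
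- Spread eight solvent and eight positive wells across each plate, using one aliquoted control batch. Share one protocol, bead-checked settings and an automated gating template.
- Report fold change over each plate's solvent wells and percentage of its positive response. Repeat plates with Z′ below 0.5, and flag low cell concentrations or unusual scatter as possible toxicity.

Before committing, have each operator run the same pilot plate on two days, including a positive control dilution series. This checks agreement with tubes and exposes edge effects or poor aeration.

Call hits that exceed both twofold and three robust standard deviations above the plate median. Retest them in triplicate alongside a GFP-free strain to remove fluorescent compounds, then run dose responses with a constitutive GFP strain to catch nonspecific increases. Retest toxic compounds at lower doses, since real wall-active agents may kill before inducing. Reserve qPCR for the best 10 to 20, chosen across chemical families.

If you lack a sampler or cytometer time is still too tight, try GFP/OD on a plate reader in low-fluorescence medium. If Z′ holds up, screen there and use flow only for confirmation.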